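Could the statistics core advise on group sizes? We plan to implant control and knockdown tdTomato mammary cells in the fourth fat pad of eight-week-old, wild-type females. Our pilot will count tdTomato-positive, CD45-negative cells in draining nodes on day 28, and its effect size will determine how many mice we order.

Before calculating, consider that your endpoint equates a durable label with the cell that made it. Labels escape and accumulate elsewhere, exaggerating spread. In PET tracking, for example, radioactive metal from dying cells lodges in bone and suggests that cells have settled there.

In your nodes, follicular dendritic cells retain tumour-derived tdTomato whether or not metastasis occurs, and they are CD45-negative. Adding their signal to both groups pulls the ratio towards one, so your calculation would rest on a distorted effect.

Please rescore the pilot by histology. Collect at matched primary tumour sizes, since a fixed day confuses growth with spread. Stain at least three separated levels for CD21/35 and IgD, exclude the follicular networks and macrophage puncta, and count intact, reporter-filled cells blind. Send us the proportion of positive mice per group.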